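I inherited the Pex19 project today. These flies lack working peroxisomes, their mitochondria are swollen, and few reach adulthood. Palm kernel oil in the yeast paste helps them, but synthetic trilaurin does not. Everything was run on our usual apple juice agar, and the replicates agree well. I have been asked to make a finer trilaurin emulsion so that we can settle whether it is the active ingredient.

Before reformulating, I should check our agar for nipagin. That preservative can harm mitochondria, and together with a mildly toxic synthetic fat it could erase a benefit while the oil still works. The evidence is limited to one mutant, so I need a direct test.

I'll give mutants and healthy larvae plain paste, trilaurin or oil on fresh replicate plates with and without nipagin, keeping doses unchanged. If trilaurin's advantage over plain paste grows without nipagin, that indicates masking. Losses among healthy larvae will flag harm from the preparation itself.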